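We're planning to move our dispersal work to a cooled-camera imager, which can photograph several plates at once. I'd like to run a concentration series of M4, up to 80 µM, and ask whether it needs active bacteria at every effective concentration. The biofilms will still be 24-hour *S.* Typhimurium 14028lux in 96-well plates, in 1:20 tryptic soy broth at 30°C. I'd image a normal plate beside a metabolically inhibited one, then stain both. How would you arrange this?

Put most of your effort into the inhibited plate. A camera changes how you collect the light, but these are the same biofilms, and they need around 6% (w/v) sodium azide for 2 hours to go fully dark. A preservative dose, at 0.2% or less, would leave you comparing two active plates.

1. Image a pilot plate containing 0.5–10% azide, azide-free biofilms and cell-free blanks every 15 minutes. Use opaque-walled wells, fix the exposure and compare numerical counts, because display scaling can make a glowing well look black. Seal plates for transfer, and keep this very toxic solution apart from acids and out of drains.
2. Choose the weakest, shortest pretreatment that fully suppresses the counts. Should that be below about 6%, its effect on dispersal remains to be shown, so first verify that it reversibly blocks a compound known to require active cells.
3. Pretreat two groups of plates. Add the M4 series and vehicle in azide to one group, and in azide-free replacement medium to the other. Run your normal plates alongside.
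4. Add a further group in sodium chloride of equal molarity, which means 5.4% for 6% azide. Respiratory arrest is the likeliest explanation for azide's effects, but nearly molar salt might account for some of the darkness and some of the block.
5. Image every group, and stain one plate from each with crystal violet at 2 hours and another at 4. Normalize to vehicle wells on the same plate, and reserve wells for colony counts to check survival.

At 80 µM, M4 removes no biomass while 6% azide is present and progressively disperses the biofilm once it is withdrawn. Azide alone leaves the biomass in place over this period. Use those wells as your internal check.

If the salt plates resemble the azide plates, move to a low-salt arrest before interpreting the series. If salt is inert and your pilot agrees, use 6% for 2 hours and maintain it at every M4 concentration.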